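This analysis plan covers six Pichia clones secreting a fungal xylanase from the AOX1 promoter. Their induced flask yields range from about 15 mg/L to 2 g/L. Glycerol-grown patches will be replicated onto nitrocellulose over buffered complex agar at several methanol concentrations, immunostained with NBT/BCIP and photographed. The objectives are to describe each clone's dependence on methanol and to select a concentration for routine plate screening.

**Controls.** Staining will be judged against an empty-vector strain on the same membrane. Methanol-free patches will be treated as experimental samples, because a strong secretor can stain as heavily at 0% as at 1%. The likely reason is that partial derepression after glycerol supplies enough protein over several hours to saturate the stain. Subtracting those patches would make the best producers appear unresponsive. The 2 g/L clone will be the positive control and is expected to be dark throughout.

**Data collection.** All strains will be tested at 0, 0.01, 0.03, 0.05, 0.1, 0.2, 0.3 and 1% methanol. Plates without methanol will be incubated apart. Cells will be washed off to remove their phosphatases. All xylanase membranes will share one development time, monitored from the start because color may appear within 30 seconds. Any additional antigen will be timed independently.

**Decision rules.**

1. If the empty-vector strain stains along with the positive control, interpretation will wait until endogenous phosphatase and nonspecific antibody binding have been investigated.
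2. Clones with graded staining will be assigned the lowest dose giving a clear, uniform signal. For weak secretors, we anticipate a transition near 0.05–0.2% and a working dose near 0.2–0.3%.
3. Clones that are equally dark at every dose will be recorded as having an undetermined response. We will not add lower doses, which cannot restore contrast when zero is saturated.
4. Apparent equality between doses or clones will be checked by Western blotting serial dilutions of supernatants from cultures of matched density.
5. Shorter incubation or a repressing glucose plate will be adopted only if a pilot shows useful contrast.

**Limits.** The expectation of dark methanol-free patches rests on limited visual evidence, with the mechanism unconfirmed and vapor transfer not excluded. Our separately incubated plates will check it. We will draw no inference from them about liquid yields, minimal media or repressing plates.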